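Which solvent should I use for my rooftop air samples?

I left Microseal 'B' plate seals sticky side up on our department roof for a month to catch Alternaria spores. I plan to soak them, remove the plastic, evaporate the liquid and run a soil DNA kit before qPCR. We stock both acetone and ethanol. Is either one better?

Use neither, because extracting the dried soak can cost you the entire qPCR signal. Put the film itself in the bead tube, which recovers about as much DNA as spores added directly.

Loosely fold a 3 × 1 cm piece so that beads can strike the glue, and add 800 µL of PowerSoil Pro lysis buffer. Beat for three 45-second cycles at 4.5 m/s with 15-second breaks, then ice it. Repeat that once and finish the kit.

The adhesive must survive beating. Yours does, but spike and inspect any other film first.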